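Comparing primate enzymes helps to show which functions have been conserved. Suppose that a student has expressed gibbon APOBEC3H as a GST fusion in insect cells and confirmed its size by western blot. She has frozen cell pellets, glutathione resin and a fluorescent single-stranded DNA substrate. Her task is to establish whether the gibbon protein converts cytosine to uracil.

Assay the fusion while it is still on the resin, immediately after washing. Incubate suspended beads with 100 nM substrate for two hours at 37°C, treat the supernatant with uracil DNA glycosylase and then alkali, and look for cleavage on a denaturing gel. Catalytic mutant beads should give none.

Eluting first is risky because human APOBEC3H haplotype I, made the same way, can lose all detectable activity at that step. That evidence covers one construct, so check the gibbon protein by comparing equal amounts bound and eluted. An inactive eluate alone cannot establish evolutionary loss of function.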